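Reactive procedures can manufacture species that the sample never held. Stripping a protecting group from a very electron-rich aryl bromide with hydrochloric acid can also exchange bromine for chlorine, probably by reversing the bromination. Proton NMR can miss the impurity, so that routine check falsely reassures.

Likewise, PCR of unspliced plant bZIP60 template can give a spliced-size peak, probably by miscopying hairpins. Template-free controls miss it, whereas genomic DNA reveals it. In both cases, the check must suit the side reaction.

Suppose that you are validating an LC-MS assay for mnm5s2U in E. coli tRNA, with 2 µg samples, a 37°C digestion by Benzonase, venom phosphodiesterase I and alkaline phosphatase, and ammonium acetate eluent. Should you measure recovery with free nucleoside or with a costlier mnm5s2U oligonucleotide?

Digestion, like the acid and the polymerase, may make extra products, and a control that bypasses the reaction cannot expose them. Free nucleoside skips cleavage, so it could pass an assay that reads low.

These enzymes can release some mnm5s2U as an unidentified product 154 Da heavier, apparently while clearing a resistant dinucleotide. Its abundance is unknown. Unlike the PCR background, it must be added to the total.

1. Choose the oligonucleotide, and digest a known amount.
2. Search throughout the run for m/z 304.096, 458.1 ± 0.2 and 610.121, even when this dinucleotide is faint.
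3. Vary dose and time. The total, corrected for each form's response, should stay constant.
4. If substantial extra forms cannot be calibrated, validate another digestion or report a lower bound.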